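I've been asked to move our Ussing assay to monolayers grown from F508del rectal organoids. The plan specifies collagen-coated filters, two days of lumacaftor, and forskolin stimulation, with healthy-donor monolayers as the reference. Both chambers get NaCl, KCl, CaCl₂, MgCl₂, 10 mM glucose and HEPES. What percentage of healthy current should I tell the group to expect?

These cells will go from a rich medium into a very short ingredient list just when I ask them to perform. Whatever gets left behind can cap a response without visibly harming anything. Retinal pigment cells do this: red light raises their nitric oxide signal in buffer containing pyruvate, but has no detectable effect in bare buffer.

What am I leaving behind? Phosphate, for one. In airway and rat thyroid epithelia, its absence shrinks lumacaftor-rescued current some 2.5- to fourfold, probably through poorer channel opening, while wild-type is unaffected. If gut cells behave similarly, my percentage will be low and my healthy controls will give no warning. That's only a suspicion in this tissue, so I won't promise a number.

I'll first run matched corrected and healthy inserts with and without 3.6 mM phosphate, holding potassium, chloride and pH constant. Apical sodium stays, since the known effect depends on it. If the dependence carries over, phosphate should raise CFTRinh-172-sensitive current only in the corrected inserts, and I'll include it in every recording.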